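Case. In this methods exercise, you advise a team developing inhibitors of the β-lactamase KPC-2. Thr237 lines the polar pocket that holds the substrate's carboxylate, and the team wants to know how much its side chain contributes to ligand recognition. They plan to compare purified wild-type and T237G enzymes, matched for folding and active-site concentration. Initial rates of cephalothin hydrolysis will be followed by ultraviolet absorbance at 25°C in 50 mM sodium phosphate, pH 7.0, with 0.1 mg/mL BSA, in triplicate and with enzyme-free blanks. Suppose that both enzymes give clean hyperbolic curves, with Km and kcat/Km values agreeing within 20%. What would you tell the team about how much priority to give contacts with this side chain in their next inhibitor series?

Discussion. Matching kinetics tempt me to call the side chain dispensable. That reading works when the mutation changes only the enzyme's dealings with substrate, and when the free enzyme has an essentially empty site. I need to see whether that holds here.

Could misfolding or unequal active enzyme disguise a difference? Both are matched, so I can drop that. Could Km mislead because it mixes binding with acylation and deacylation rates? It could, but kcat/Km agrees too, and that is independent of deacylation. Glycine retains the backbone NH that serves the oxyanion hole, which is fine, since the question concerns the side chain. BSA might bind some cephalothin, but there is only about 1.5 micromolar of it, equally in both assays.

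Is the site empty, though? This pocket is built to hold an anion, and it sits in 50 mM phosphate. I know that the carboxylate pockets of class A β-lactamases readily accommodate phosphate, sulfate and buffer sulfonates. If phosphate binds here, cephalothin must displace it, and the threonine hydroxyl may help hold both. Removing it would weaken substrate and competitor together. A fivefold loss in substrate recognition could then be cancelled by a fivefold relief of inhibition.

Would the data betray that? A fixed competitor multiplies Km and divides kcat/Km by the same factor, leaving perfect hyperbolas, and enzyme-free blanks cannot see it. Cancellation needs substantial phosphate occupancy and similar losses for both ligands. I don't know that either holds, but their sharing one contact makes it more than a remote coincidence.

I can test this by measuring kcat/Km for both enzymes across 0 to 50 mM phosphate, in a dilute non-sulfonate buffer such as bis-tris at pH 7.0, holding ionic strength constant. If wild type pulls ahead as phosphate falls, the contribution was masked. If they stay together, the side chain contributes little for cephalothin.

I would tell the team not to downgrade Thr237 contacts on this evidence. Masking is a real but unproven risk, so those contacts should stay in the series until the phosphate titration sets their priority.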